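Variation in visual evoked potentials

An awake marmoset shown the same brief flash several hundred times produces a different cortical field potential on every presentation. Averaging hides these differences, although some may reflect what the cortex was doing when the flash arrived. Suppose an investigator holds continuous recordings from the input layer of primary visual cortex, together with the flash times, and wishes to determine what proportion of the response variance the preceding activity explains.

Search widely for the frequency band that best describes prestimulus state in each recording. For the two seconds before every flash, divide power between a and b Hz by power between 1 and 50 Hz, varying a upward from 1 and b from 5 to 40 or beyond. The traditional 1–5 Hz choice derives from anesthesia and overlooks faster differences between waking states. In awake mouse barrel cortex, a fitted band explains roughly half as much variance again. Whether marmosets benefit similarly must be tested.

Pair each ratio with voltage level, the mean over the last 10 prestimulus milliseconds less the mean from 1000 to 200 ms before onset. Filtering must not leak responses backward. Use these features to predict two principal component weights of the early, onset-subtracted response, placing the window to suit visual latency.

Select the band by five-fold cross-validation on 70% of trials, then compare its variance explained with that of 1–5 Hz on the remainder. A credible advantage exceeds two resampling standard errors, with no prediction after shuffling. Always quote the band alongside the result.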